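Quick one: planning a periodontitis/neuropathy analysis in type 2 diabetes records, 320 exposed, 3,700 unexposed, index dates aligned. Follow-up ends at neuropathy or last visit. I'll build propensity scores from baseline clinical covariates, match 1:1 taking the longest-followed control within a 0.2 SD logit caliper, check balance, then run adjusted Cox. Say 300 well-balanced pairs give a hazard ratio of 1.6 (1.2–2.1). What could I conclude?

My first thought is that matching discards over 90% of the controls. That alone mainly costs precision: if I choose controls using only baseline information, the subset remains a fair comparison. Losing 20 exposed patients only slightly narrows the population described.

But these controls are chosen by longest follow-up, and follow-up ends at neuropathy. Someone who develops neuropathy in year two loses to someone who stays free of it for ten years. I would therefore be selecting controls partly for not having the outcome, while the exposed keep their early events.

Could that produce 1.6? With equal true hazards, the selected controls' hazard would only need to fall by about 38%. There are nearly twelve controls per exposed patient, and overlapping calipers will often offer dozens of candidates. Taking the longest-followed could remove most early control events, so the bias could easily be that large or larger. Baseline balance would still look excellent, and Cox adjustment cannot restore the missing events.

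So I couldn't conclude that periodontitis is associated with neuropathy, because this rule would probably give a hazard ratio above one even with no effect. I would rematch by nearest propensity score with random tie-breaking, ignoring everything after the index date, or weight the full cohort. Comparing early neuropathy incidence in the original selected controls with that in the rematched ones would show the distortion. An association that survived would be worth reporting, subject to residual confounding.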